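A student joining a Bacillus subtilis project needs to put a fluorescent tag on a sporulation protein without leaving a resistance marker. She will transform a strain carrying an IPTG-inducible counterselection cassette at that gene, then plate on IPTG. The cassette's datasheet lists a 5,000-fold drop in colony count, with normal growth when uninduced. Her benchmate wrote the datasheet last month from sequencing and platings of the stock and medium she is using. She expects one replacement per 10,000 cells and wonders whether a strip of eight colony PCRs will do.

Go ahead with the eight PCRs, using the datasheet value as it stands. The number follows from what grows on the plate.

Replacement frees a fraction f of the cells from the cassette, here 0.0001. Of the rest, one in R escapes IPTG, here one in 5,000, or 0.0002. There are therefore about two escapers for every tagged cell, and the correct fraction is p = f/(f + 1/R) = 1/3. Each pick misses with probability 2/3, so a 95% chance of success takes ln(0.05)/ln(2/3) picks, which rounds up to eight.

A listed R becomes unreliable when the cassette enters a different species, strain or site, or when the copy in hand might carry another repressor allele. Selection can then fail completely, and variants must be compared in the new setting. Her figure was obtained from her own sequenced stock, with the cassette already at her gene, so nothing has been transferred.

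She should include the routine no-DNA plate, check that positive colonies have lost the marker, and sequence across the tag.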